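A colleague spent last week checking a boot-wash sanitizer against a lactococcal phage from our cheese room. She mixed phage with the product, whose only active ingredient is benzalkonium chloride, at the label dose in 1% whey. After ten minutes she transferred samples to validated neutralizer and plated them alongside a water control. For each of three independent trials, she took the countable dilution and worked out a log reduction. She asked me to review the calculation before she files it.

Her calculation is appropriate. Plaque loss can overstate kill when a sanitizer gathers intact phages into clumps that each form one plaque. That is a concern with polymeric biguanide (PHMB), and it calls for comparing titers across contact times and dilutions. Her product contains only benzalkonium chloride, which damages the particles and gives consistent survival curves, so the countable dilution will serve. She should file log₁₀(control titer ÷ treated titer) for each trial, with the mean and spread, as the result for this phage, dose and contact time.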